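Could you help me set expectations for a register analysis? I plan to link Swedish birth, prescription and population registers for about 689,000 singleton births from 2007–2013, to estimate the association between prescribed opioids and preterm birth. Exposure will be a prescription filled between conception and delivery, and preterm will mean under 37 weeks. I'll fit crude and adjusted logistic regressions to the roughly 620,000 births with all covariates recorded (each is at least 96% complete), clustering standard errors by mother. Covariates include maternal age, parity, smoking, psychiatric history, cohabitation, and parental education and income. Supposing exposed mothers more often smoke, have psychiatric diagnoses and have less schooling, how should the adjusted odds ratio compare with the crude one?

The direction depends on how your exposed mothers differ apart from the opioids. Smoking, psychiatric illness and less schooling all go with more preterm birth, so the crude estimate credits opioids with some of their risk. Age and parity could pull either way, but are unlikely to outweigh all three.

Your complete cases may differ from the 10% you drop, for example in immigration or missing paternal information. Because both models use the same 620,000 births, a change of sample cannot explain any gap between them. The excluded births would also need a very different association to move the overall estimate much.

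Preterm and term pregnancies also differ in the time available to fill a prescription. Delivery at 34 rather than 40 weeks leaves roughly 15% less time from conception, which lowers the odds ratio by a broadly similar proportion, or more if first fills cluster late. This does not cancel between exposed and unexposed pregnancies, but it affects both models similarly, so it should leave their order intact. You can check its size with time-varying exposure and follow-up ending at 37 weeks.

Expect the adjusted odds ratio to be lower than the crude one, most likely a positive association that moves partway towards 1. How far depends on the size of the imbalances. Any remaining excess could still reflect the painful conditions being treated, which your covariates capture poorly.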